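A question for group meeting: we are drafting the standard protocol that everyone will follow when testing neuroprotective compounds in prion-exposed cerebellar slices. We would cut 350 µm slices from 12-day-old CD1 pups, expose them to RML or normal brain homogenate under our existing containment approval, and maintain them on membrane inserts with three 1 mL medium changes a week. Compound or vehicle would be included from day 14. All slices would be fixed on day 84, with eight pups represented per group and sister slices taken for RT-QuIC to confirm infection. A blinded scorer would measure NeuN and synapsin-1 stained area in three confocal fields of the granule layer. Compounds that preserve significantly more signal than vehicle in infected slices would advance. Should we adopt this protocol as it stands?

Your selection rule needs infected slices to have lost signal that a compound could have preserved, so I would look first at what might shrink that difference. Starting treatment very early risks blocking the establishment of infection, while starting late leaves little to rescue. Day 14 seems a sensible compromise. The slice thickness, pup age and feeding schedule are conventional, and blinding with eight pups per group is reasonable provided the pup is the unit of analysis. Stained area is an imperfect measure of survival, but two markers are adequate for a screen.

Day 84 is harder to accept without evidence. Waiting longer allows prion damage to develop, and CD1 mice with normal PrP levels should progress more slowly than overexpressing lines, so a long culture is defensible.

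But is twelve weeks long by the standard of this disease? Wild-type mice take roughly five months to become terminally ill with RML, so day 84 is little more than halfway. Your endpoint needs the slices to degenerate well ahead of the animal, and nothing you describe establishes that. Positive RT-QuIC would show seeding activity without showing any damage to prevent.

The comparison raises the doubt, but a slice's timetable can only be found by culturing it. What happens is that prion load in CD1 cerebellar slices levels off at around eleven weeks, while NeuN and synapsin-1 loss becomes detectable only from about day 140. Good cultures can survive to day 168. On day 84, even an effective compound would probably look like vehicle.

I would not adopt the protocol as written. Make day 168 the primary comparison, with another harvest on day 140, and budget about 72 mL of medium per insert for the 24 weeks. These dates rest on limited evidence, so run the first batch with vehicle alone and confirm that RML slices lose signal against age-matched normal homogenate slices. Keep that comparison in every later run, and treat a run without a gap as inconclusive.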